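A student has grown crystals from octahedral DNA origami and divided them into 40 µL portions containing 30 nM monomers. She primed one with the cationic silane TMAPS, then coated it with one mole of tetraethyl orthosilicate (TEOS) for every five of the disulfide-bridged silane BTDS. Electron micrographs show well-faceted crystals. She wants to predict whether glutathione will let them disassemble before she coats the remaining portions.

The usual prediction counts silicon in the feed, which wrongly assumes that both precursors deposit equally fast. With two silicon atoms per molecule, BTDS supplies 10/11 of their silicon, or about 91%.

However, each precursor's deposition depends on its reactivity as well as its concentration. If bulky BTDS reacts much more slowly, the early network is rich in TEOS. Once that network is continuous, cutting disulfides elsewhere cannot open it. She should therefore expect intact crystals.

It follows that she must remove TEOS entirely and supply enough BTDS to offset slower growth. She should shake each portion with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. She then adds about 1.9 µL of undiluted BTDS, warms stepwise to room temperature over about eight hours, and shakes overnight.

These kinetics are inferred, and findings vary between labs, so she should check both coatings. Three hours with or without fresh 10 mM glutathione, a wash, and at least three hours in magnesium-free Tris-acetate-EDTA will reveal by microscopy which fails only after reduction. Bare and TEOS-coated crystals serve as controls.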